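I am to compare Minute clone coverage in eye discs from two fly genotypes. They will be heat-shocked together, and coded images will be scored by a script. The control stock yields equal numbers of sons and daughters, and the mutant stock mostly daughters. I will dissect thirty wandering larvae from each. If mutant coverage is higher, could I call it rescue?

My first thought is scoring bias, but the coding and script deal with that. What bothers me more is that the two samples will have different memberships. An average leans toward whoever is overrepresented, whether or not any individual changes. Ship-based plankton surveys can record cooling within a warming ocean region, possibly because their routes creep into colder water.

My equivalent of the route is the sex ratio. In wing discs, Minute cells cover less of the pouch in males, with no detectable sex difference in border apoptosis. If eyes behave similarly, my extra daughters would supply a false rescue. The mechanism is unknown, though, so I can't assume the gap or its direction here.

I'll sex larvae before dissection and compare male and female controls from one vial, which should reveal any gap in eyes. I'll judge the mutation by comparing females with females from the same heat shock. I'll also score border death separately before saying that competition has weakened.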